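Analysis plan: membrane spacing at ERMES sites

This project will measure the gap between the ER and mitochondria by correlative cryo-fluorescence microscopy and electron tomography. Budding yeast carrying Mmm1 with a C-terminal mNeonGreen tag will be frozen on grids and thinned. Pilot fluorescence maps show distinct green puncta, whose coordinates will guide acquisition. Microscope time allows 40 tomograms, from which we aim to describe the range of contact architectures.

Each target will be verified before acquisition. About one cell in four with this fusion contains puncta lacking both a neighbouring mitochondrion and detectable partner subunits, so targeting green signal alone could spend tomograms on unrelated ER. Choosing the brightest puncta is no proven safeguard.

We will add a mitochondrial matrix marker and tagged Mdm12, selecting only puncta that adjoin mitochondria and contain both subunits. We will report the fractions of puncta rejected and cells affected. An Mmm1 site with no nearby mitochondrion will not be interpreted as an unusually wide contact.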